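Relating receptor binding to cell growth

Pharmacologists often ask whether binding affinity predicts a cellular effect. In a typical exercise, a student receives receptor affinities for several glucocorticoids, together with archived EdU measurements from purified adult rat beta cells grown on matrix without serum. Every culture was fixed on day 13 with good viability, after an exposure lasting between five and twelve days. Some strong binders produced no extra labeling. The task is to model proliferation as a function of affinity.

Archives like this arise when experimenters fix a harvest date and count backward. Twelve days of exposure then means starting on day 1, whereas five means day 8. Because these cells can lose glucocorticoid responsiveness by day 6 without dying, the model could mistake culture age for inactive chemistry.

Calculate start day as harvest day minus exposure length, and fit only cultures started by day 3. Treat later negatives as unresolved. Remeasure those compounds with treatment on days 1–13, renewed every three days, since early, sustained dosing keeps recruiting cells through that harvest.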